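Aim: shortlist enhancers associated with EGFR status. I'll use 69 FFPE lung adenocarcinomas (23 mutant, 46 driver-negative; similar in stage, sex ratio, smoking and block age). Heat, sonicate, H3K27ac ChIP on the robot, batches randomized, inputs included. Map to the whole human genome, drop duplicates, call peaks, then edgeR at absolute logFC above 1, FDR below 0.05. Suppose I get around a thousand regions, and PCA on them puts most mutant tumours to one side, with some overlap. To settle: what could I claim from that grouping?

PCA summarizes the largest variation in the regions supplied. Mine were selected for differing by EGFR status, so separation is expected and adds no independent validation.

Could X and Y signal be sorting patients by sex instead? Sex would have to track mutation status, but my groups have similar sex ratios. Sex-linked regions should rarely pass the filter, and a split by sex would cut across both groups.

I can claim that H3K27ac at these regions is associated with EGFR status in this cohort, on the strength of edgeR, with the PCA illustrating incomplete separation. I'll rank the promoter-distal regions by effect size and consistency for the shortlist.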